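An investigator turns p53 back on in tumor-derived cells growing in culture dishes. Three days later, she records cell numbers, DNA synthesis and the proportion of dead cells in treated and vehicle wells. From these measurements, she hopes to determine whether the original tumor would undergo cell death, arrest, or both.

Let F = dead / (live + dead). The killing observed is K = F(treated) − F(vehicle). Both terms belong to a particular culture format, and plastic can leave K near zero even when p53 kills in the tumor. Therefore, zero on plastic cannot establish arrest alone.

Estimate K primarily in intact 3D Matrigel cultures, which can retain the tumor's apoptotic response, and separately in monolayers. A positive K with increased cleaved caspase-3 supports apoptosis. Because the evidence is narrow and reports conflict, compare the two estimates in your own system.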